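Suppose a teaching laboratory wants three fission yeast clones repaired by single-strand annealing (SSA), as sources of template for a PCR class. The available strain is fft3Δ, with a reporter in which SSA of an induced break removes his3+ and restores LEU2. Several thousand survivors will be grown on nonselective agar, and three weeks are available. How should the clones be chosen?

The convenient test, growth without leucine, lies a step beyond the repair itself, and tests of that sort overlook positives that stumble at the later step. In this mutant, His− Leu− colonies can contain the SSA product, so plate counts can understate SSA and exaggerate end joining.

Here, however, the goal is three sources of DNA. No frequency will be calculated, and no pathway attributed to the colonies left behind. Missing even a large share of repaired clones takes nothing from those that are found.

Ordinary replica plating is therefore the right choice. Copy the colonies onto plates lacking histidine and plates lacking leucine, incubate for two days, and streak out three that are clearly His− Leu+.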